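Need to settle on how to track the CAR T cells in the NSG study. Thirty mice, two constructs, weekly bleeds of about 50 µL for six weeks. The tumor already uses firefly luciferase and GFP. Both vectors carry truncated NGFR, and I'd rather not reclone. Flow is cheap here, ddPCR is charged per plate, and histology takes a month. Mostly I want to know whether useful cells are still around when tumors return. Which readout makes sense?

Use flow on the weekly bleeds, with counting beads to give absolute CAR T cells per microliter. Stain a fixed volume, lyse without washing, and read human CD45, mouse CD45, CD3, NGFR, CD8, PD-1 and viability. Untransduced T cells spiked into mouse blood set the NGFR gate.

Blood can look empty while cells persist in tissues, so collect marrow, spleen and tumor at relapse. Check target antigen on the GFP-positive cells, since antigen loss allows relapse despite perfectly good T cells. To learn whether survivors are useful, restimulate them overnight with the original tumor line and stain for interferon-gamma and CD107a, alongside thawed infusion product.

Freeze tissue pellets for one batched ddPCR run if flow is negative or you suspect silencing. Histology only earns its wait if you suspect exclusion from solid tumors.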